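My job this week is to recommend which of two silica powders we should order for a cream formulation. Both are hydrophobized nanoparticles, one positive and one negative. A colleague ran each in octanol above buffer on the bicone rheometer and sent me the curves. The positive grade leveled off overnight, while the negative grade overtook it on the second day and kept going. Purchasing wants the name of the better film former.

If I rank by final modulus, I may just reward whichever powder sinks most. The interface probably repels the negative grade, but water seeping into octanol can aggregate it, and the bicone will feel the resulting heap. Even the positive grade could settle eventually. I considered rerunning in presaturated oil, but that would introduce the suspected cause earlier.

So I first need both powders standing in dry, partly wet and saturated octanol, and in dry octanol over buffer, for the whole run time. I will copy the cell's material and oil depth and log haze and supernatant concentration. The evidence for this mechanism is narrow and indirect, so I cannot borrow a cutoff. If water drives losses, I will compare only dried-oil data from before appreciable deposition.

Next I need pendant drop tensions at several pH values against a particle-free blank, with impurities excluded. If the negative grade gives haze and leaves tension unchanged, its lead is probably sediment.

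I still would not reject it for the cream, because homogenizing can force particles past the repulsion. The order should wait for emulsification tests.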